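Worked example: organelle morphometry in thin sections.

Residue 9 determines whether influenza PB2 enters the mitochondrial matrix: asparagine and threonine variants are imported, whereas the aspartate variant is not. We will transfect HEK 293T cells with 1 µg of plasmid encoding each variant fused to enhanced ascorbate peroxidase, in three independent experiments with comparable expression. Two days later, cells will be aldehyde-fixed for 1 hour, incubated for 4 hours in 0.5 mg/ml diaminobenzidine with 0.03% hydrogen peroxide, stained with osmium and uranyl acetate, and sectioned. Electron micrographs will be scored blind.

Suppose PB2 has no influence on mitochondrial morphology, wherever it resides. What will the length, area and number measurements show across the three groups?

Mitochondrial length, area and number per cell profile will be similar in all three groups, differing only by sampling variation. The staining will differ, with dark matrices for the asparagine and threonine variants and pale ones for aspartate.

Only the imported variants bring the peroxidase into mitochondria, so could the tag create a difference of its own? It would have to cause swelling or disturb fission, fusion or turnover in living cells. However, it is a small, soluble enzyme that is generally well tolerated in the matrix and has little activity without added peroxide. Much of the PB2 also goes to the nucleus, limiting the mitochondrial load. Peroxide and diaminobenzidine arrive only after an hour of fixation, when organelle outlines are already set. Heavy deposit may obscure cristae, but it should not appreciably change these measurements.

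Individual profiles will vary widely because sections cut mitochondrial tubules at different angles. When the means are compared, using the three independent experiments as replicates, there should be no consistent shift with residue 9.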